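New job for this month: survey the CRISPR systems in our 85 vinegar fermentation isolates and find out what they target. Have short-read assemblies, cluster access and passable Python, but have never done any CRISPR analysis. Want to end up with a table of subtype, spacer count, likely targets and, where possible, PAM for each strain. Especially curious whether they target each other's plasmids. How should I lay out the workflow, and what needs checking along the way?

I'd build it around CRISPRCasTyper and BLAST, piloting on five strains.

- Check assemblies with CheckM2 and group near-clones with skani.
- Get subtypes and spacers from CRISPRCasTyper. Counts at contig ends are minimums.
- Orient arrays consistently and compare distinct spacers within each. If nearly all start or end with the same several bases, return those to the repeat. Leftover repeat makes real targets fail the mismatch filter and can hide the PAM.
- Identify plasmids and prophages with geNomad, and group plasmids with MOB-suite.
- Run blastn-short against your assemblies, PLSDB and IMG/VR, allowing two mismatches across the whole spacer. Mask arrays first, or shared spacers will masquerade as targets.
- Pool unique targets by repeat type, and make PAM logos from 10 nt flanks, ideally with at least ten targets.

Merge by strain in pandas, and add a strain-by-plasmid matrix, flagging hits in shared transposases. Expect most spacers to match nothing. Finally, check whether targeted plasmids are absent from the strains targeting them, which suggests active interference.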